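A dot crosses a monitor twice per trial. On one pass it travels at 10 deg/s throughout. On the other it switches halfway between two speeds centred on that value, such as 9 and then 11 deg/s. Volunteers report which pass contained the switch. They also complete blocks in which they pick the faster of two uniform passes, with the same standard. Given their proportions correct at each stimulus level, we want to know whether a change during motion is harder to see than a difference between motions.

Begin with what the viewer receives: speeds (V, V) on one pass and (V − d, V + d) on the other. Suppose each estimate carries independent Gaussian noise σ.

Judging uniform passes separated by Δ involves two estimates, so d′ = Δ/(√2σ).

A viewer who ignores the switch and subtracts the final speeds also uses two estimates, giving d′ = d/(√2σ). Equal accuracy then implies d = Δ.

A viewer who subtracts one pass's change from the other's gets signal 2d from four estimates, giving d′ = 2d/(2σ). Now d = 0.71Δ.

Thus the whole switch at threshold is 2Δ or 1.41Δ, although the noise never increased. Dividing by the initial speed compounds the distortion: for the first viewer, a Weber fraction w becomes 2w/(1 − w), turning 0.20 into 0.50.

The quantity to set beside Δ/V is therefore (v_end − V)/V. Fit both at one accuracy, report 2d separately, and estimate d/Δ within viewers. A confidence interval wholly above 1 suggests an additional cost. A ratio near 1 fits the final-speed strategy without proving it.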